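How far can a label travel before it stops meaning what it did? In one strain of reporter mice, brightness distinguishes two white blood cells, with neutrophils outshining monocytes. Once Listeria infection is established in the spleen, however, the two largely overlap, and a cutoff borrowed from healthy animals puts cells in the wrong bin.

Crossing between species is risky too. A dye lights up three neurons in a row in the worm Caenorhabditis elegans, and three in its relative Pristionchus pacificus. They are probably a different trio, although the picture looks familiar. In mouse and worm alike, it takes an independent feature to reveal who has been labelled.

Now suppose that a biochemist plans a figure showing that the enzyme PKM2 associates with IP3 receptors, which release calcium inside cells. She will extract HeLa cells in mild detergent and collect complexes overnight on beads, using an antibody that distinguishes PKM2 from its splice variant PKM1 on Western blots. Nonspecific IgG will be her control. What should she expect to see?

Her label has travelled as well, from proteins unfolded on a membrane to proteins folded in solution, and distinctions can vanish on such a journey. The blot is her healthy mouse and the extract her infected one. She can expect a receptor band beside an empty control lane, but like the three glowing neurons, that picture could have another membership behind it. She might award PKM2 a partner brought by PKM1.

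An anti-PKM2 that passes the blot test can in fact collect PKM1 and IP3 receptors from cells with PKM2 knocked out. How many antibodies behave this way is unknown. She should probe the starting extract, the IgG control and the precipitate for PKM1 too, then repeat everything in knockout extract. If PKM1 and receptors are in that extract but no longer on the beads, recovery depends on PKM2. If both still come down, her figure cannot say which isoform is responsible.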